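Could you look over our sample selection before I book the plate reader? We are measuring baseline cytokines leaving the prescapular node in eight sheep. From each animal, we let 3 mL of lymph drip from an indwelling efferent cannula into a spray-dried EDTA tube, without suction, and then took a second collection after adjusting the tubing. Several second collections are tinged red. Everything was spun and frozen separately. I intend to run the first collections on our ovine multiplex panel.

A fine needle holds only microliters, so washing it out with 1 mL of buffer dilutes its contents around a hundredfold. That is why the cleanest sample can be a poor choice when node tissue is sampled by capillary action. Recovery becomes limiting, and there is tentative support for using the first wash of a second pass despite some blood.

Your cannula delivered 3 mL of lymph with no wash at all. Neither that dilution nor the uncertain yield of a tissue puncture affects your samples, so proceed with the first collections as you intended.

Thaw one aliquot per sheep on ice and run it in duplicate, with the kit's standards and blanks. If the panel has not been validated for lymph, check spike recovery and dilution linearity first. Keep the second collections in storage, noting which are red, since moving the tubing may have caused slight bleeding. Report your values as concentrations in efferent lymph, bearing in mind that this fluid carries proteins from plasma and upstream tissue as well as from the node.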